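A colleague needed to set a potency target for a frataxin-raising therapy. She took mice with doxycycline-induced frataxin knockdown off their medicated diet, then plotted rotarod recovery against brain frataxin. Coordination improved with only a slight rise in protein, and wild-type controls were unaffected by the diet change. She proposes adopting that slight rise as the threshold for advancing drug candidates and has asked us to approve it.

This threshold could be too low. Changing the diet also removed doxycycline, a mitochondrial translation inhibitor that may hurt deficient mice while sparing wild types. Keep doxycycline constant and randomize impaired mice to empty vector or shRNA-resistant frataxin AAV, at doses ranging up to near-normal expression without overloading the heart. Derive the target from those animals, keeping withdrawal as a comparison. A small gain might truly suffice, and reports of drug sensitivity are mixed, so also check whether doxycycline worsens mice made frataxin-deficient by other means.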